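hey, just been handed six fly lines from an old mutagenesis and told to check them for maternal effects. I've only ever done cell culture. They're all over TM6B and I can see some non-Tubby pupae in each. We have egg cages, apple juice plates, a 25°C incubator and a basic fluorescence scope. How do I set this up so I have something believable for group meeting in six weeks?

Compare egg hatching from homozygous mothers and their balancer sisters, both mated to wild-type males. At 25°C a generation takes about ten days, so you have time for two rounds.

- In weeks 1 and 2, expand the lines and a wild-type stock, plus the unmutagenized parent if available. Ask a fly person to show you sexing and virgin collection.
- Move non-Tubby pupae (homozygotes) and Tubby pupae into separate vials. Collect females within eight hours of emergence, checking that homozygotes lack TM6B's extra shoulder bristles. If they never emerge, that line needs another approach, such as germline clones.
- In week 3, cage about 20 virgins with 15 males, ideally three cages per genotype, and feed yeast paste for three days. Include wild-type and parental females, since the inbred parent can hatch poorly itself and balancer sisters mask such recessive defects.
- Collect for a few hours, line up 100 to 200 eggs per cage on a fresh plate, keep it humid and count empty shells after 36 to 48 hours. Wild type and balancer sisters should reach about 85 to 95%.
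- In weeks 4 and 5, repeat, and DAPI stain 0 to 3 hour embryos from poor hatchers to distinguish abnormal divisions from eggs that never started. If the parent hatches poorly, counts alone can't establish a partial effect, so stain short, timed collections from the mutants and both controls, looking for failures the parent doesn't share.

Keep yeast off the counting plates, since it hides eggs. Plot each cage as one point, and call any hits candidates until they are confirmed over a deficiency, because old mutagenized chromosomes often carry extra mutations.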